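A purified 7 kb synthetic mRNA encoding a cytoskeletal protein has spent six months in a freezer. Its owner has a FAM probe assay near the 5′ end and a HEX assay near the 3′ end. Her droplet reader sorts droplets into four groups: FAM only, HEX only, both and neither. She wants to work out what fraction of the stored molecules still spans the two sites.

Ordinarily she would partition hexamer- or oligo(dT)-primed cDNA, but internal starts and premature stops disconnect the sites. No arithmetic restores that information. She should partition the RNA and reverse transcribe inside the droplets.

Let a, b and c be the mean numbers of 5′-only, 3′-only and connected molecules per droplet. Random loading gives these fractions:

- The FAM-negative fraction is F = exp[−(a + c)].
- The HEX-negative fraction is H = exp[−(b + c)].
- The empty fraction is E = exp[−(a + b + c)].

Therefore c = ln[E/(FH)], with chance pairs removed. Among molecules carrying the 3′ site, c/(−ln H) are intact. For synthetic RNA, such estimates can approach electrophoresis up to about 9 kb.

For overlapping cellular transcripts under about 3 kb, continuous cDNA made in bulk with SuperScript IV and one gene-specific 3′ primer can supply the connection instead.

The derivation assumes that every site is detected. Either workflow can violate this, and labs differ inexplicably, so she should first test RNA of known integrity.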